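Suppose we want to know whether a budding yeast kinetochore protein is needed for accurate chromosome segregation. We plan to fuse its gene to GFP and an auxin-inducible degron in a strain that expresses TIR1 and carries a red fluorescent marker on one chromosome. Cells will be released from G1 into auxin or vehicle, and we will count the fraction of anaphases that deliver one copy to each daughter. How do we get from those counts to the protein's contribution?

Vehicle-treated cells carry the tag too, so auxin can remove only the function that survived tagging.

Write the fraction segregating correctly as Pv and Pa for the untagged TIR1 parent in vehicle and auxin, and as Tv and Ta for the tagged strain. The drop from normal cells to depleted cells splits in two:

Pv − Ta = (Pv − Tv) + (Tv − Ta).

The usual comparison measures only the last term. If the tagged strain starts impaired, that term can vanish even though the protein matters.

This happens in a Toxoplasma line whose kinase CDPK2A carries mNeonGreen and a degron. Gliding starts low and auxin lowers it no further, although depletion works and egress responds. With HA and the degron, gliding starts at the parent's level and falls by about half. Whether yeast kinetochore tags behave similarly has to be tested, which means measuring both terms.

1. Use a degron with a short epitope such as HA unless you must image the protein. Any tag may carry a cost, so the remaining steps still apply.
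2. Confirm depletion by immunoblot under your assay conditions.
3. Score parent and tagged strain side by side, each with vehicle and auxin, in at least three biological replicates.
4. Calculate the baseline deficit, B = Pv − Tv. Subtract auxin's own effect to get the depletion response, D = (Tv − Ta) − (Pv − Pa). Estimate the uncertainty of each across replicates.
5. If B is near zero, keep the strain and interpret D. If both are clearly positive, keep it and report that D may understate the contribution.
6. If B is positive and D is near zero, the result is inconclusive. Rebuild with a short epitope, or use an independent perturbation if the strain already has one.

Here the red marker supplies the readout, so GFP is unnecessary. Build the HA-degron strain and score all four groups.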